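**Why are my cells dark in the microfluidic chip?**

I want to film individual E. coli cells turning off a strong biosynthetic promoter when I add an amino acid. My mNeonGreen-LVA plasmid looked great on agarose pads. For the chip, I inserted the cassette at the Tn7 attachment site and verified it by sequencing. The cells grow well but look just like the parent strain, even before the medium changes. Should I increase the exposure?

**Best answer:** Try replacing LVA with ASV first. Longer exposures add light damage and cannot recover protein that has been destroyed.

LVA is a fast degradation tag. A multicopy plasmid can supply enough protein to withstand it, whereas the output of one copy is probably removed before it matures. Even the intermediate AAV tag can leave an integrant dark. ASV sounds too slow, but mNeonGreen responds unusually strongly to tags, so expect it to halve in around an hour, provided your cells have ClpXP.

Put ASV and untagged versions at the same site and image them beside the parent. A bright untagged strain points to degradation as your problem.

Reports vary, so measure decay yourself. In drug-sensitive cells, flow in chloramphenicol plus spectinomycin and image every ten minutes for three hours. Subtract background from mean cell intensity and find when tagged divided by untagged falls by half. Then test a known shutoff under your chip conditions. Compare cell-to-cell variation too, since a fast tag can add noise.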